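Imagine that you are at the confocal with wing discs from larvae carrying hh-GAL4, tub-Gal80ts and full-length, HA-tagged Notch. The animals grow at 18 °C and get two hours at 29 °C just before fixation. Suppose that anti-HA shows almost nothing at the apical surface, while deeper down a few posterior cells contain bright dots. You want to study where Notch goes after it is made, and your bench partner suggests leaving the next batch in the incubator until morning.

Hold on to those slides, because this is what a successful two-hour induction looks like. You get single, well-separated cells, and their Notch sits in puncta around the nucleus. It is tempting to call any Notch dot an endosome, but this protein is still in the endoplasmic reticulum, the ER. The apical surface is empty because the protein has yet to get there.

Now think about what waiting until morning would cost you. You would have a handsome honeycomb, made of molecules of many ages, and no common starting point from which to follow them. The faint-looking disc gives you that starting point, and it gives you individual cells without making clones.

So confirm two things. Siblings that never left 18 °C should be blank, and the dots should overlap Calnexin in stacks covering the entire cell height. Then warm a fresh batch for two hours and put it back at 18 °C. Fix some at once and the rest one, two and four hours later, and follow Notch through the Golgi, onto the apical membrane and into endosomes.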